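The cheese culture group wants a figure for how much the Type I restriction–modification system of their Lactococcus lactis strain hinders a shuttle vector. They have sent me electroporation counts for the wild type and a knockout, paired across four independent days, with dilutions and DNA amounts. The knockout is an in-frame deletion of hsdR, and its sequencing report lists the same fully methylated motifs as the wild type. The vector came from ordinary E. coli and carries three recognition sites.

My plan is to divide knockout efficiency by wild-type efficiency, which works if the other barriers to DNA are the same in both strains. Is there a reason they wouldn't be?

There would be if the knockout had lost its methyltransferase. Losing methylation can change gene expression and release a silenced nuclease that cuts methylated DNA, including plasmid from ordinary E. coli. One barrier then replaces another, and the ratio understates restriction.

Here, though, only hsdR is gone. It encodes the restriction subunit, and HsdM and HsdS go on methylating without it, as the sequencing report confirms. There has been no loss of methylation to release anything. The strains they sent are the right pair, and I don't need to request more constructs or DNA preparations.

I will do the ordinary calculation.

1. I will convert each count to total transformants, correcting for dilution and the fraction of the recovery culture plated, and divide by the micrograms of vector added.

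2. I will average duplicate plates within each electroporation. The independent days are my replicates, so I have four pairs.

3. For each day, I will calculate d = log10(knockout efficiency) − log10(wild-type efficiency). Logs suit these data because competence tends to vary by a factor from batch to batch.

4. I will find the mean m and standard deviation s of the four differences. Fold restriction is 10^m.

5. I will calculate the 95% limits as m ± 3.18 × s/√4, using the t value for three degrees of freedom, and raise ten to each limit.

If the interval lies well above one, I will report that the system restricts this vector by that factor. If it sits tightly around one, I will report little restriction of this vector. A wide interval would simply mean that they need more replicate days for a useful figure.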